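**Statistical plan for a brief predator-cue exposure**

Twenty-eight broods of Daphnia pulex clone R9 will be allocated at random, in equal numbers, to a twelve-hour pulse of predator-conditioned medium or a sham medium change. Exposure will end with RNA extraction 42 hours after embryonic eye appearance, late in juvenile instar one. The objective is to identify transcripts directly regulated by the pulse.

Every brood will be sequenced on its own, because R9 broods at this age comprise two expression groups more dissimilar than treated and control animals. Unequal representation of these groups could mimic regulation.

Before testing, we will display principal components of the 500 most variable genes, labeled by treatment and by the premolt markers kkv and nvd1.

- Uniform marker levels will lead to the standard test, with no cluster excluded.
- If the markers track groups or a gradient and overlap between arms, each brood's score will be the first principal component of their variance-stabilized counts. A likelihood-ratio test will compare `~ score + treatment` with `~ score`. Where groups are distinct, testing will be confined to one with both arms replicated, despite the lower power.
- If the arms have no overlap in marker levels, we will postpone correction and first attempt to time molting in reserve broods.

Restriction and adjustment have no established edge over the simple comparison and can absorb true effects. We will therefore always report the unadjusted analysis of all twenty-eight broods.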